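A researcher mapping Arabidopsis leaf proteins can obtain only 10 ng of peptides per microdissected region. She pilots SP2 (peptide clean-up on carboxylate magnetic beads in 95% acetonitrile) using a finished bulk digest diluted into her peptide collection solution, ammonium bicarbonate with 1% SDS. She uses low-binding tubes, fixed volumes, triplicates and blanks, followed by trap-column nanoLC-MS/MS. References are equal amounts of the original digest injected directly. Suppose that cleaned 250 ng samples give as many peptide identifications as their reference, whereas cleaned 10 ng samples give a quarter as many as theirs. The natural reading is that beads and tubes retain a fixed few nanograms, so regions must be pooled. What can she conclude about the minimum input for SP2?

Let's see where those peptides could go. They could stick to the tube, stay in the acetonitrile or fail to leave the beads. Low-binding plastic only reduces the first, so a fixed loss is plausible. Losing several nanograms would hurt at 10 ng and barely register at 250. And the instrument can evidently handle 10 ng, since the matched reference does four times better.

But recovered peptides still have to be trapped, separated and ionized, and only the cleaned samples have been in SDS. At 1%, that's 10 µg per microlitre, so even 99.9% removal leaves 10 ng for every starting microlitre, as much as her entire sample. The trap won't reliably remove it, because SDS is retained on reversed phase and can elute into the run, disturbing separation and suppressing ionization.

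With fixed volumes, she'd expect roughly the same carryover at both inputs. At 250 ng, weakened signals could still clear the identification threshold, while at 10 ng many would vanish. That gives the same pattern even with complete recovery. Her blanks have no sample peptides to suppress, and triplicates would just reproduce the effect. Since identifications plateau, the 250 ng result doesn't establish good recovery either.

The distinction matters, because carryover might be cured by better washing, whereas pooling sacrifices her spatial resolution. To separate them, she can take peptide-free collection solution through SP2, add 10 ng of digest to the final eluate, and compare peptide intensities and identifications with the direct reference and a cleaned 10 ng sample. If the spiked eluate performs as poorly as the cleaned sample, carryover can explain the deficit. If it matches the reference, peptides are being lost during processing, and an intermediate result suggests both.

So far, she knows this workflow underperforms at 10 ng, but has no minimum input for SP2. I'd run that spiked eluate before pooling any regions.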